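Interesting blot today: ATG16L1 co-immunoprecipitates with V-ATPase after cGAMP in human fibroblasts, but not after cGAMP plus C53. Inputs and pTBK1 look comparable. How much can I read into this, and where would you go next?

It's good evidence that C53 blocks STING-induced association of ATG16L1 with V-ATPase, but it doesn't establish direct binding or isolate the channel's role. Added with cGAMP, C53 can trap STING in pre-Golgi puncta that still activate TBK1, so failed delivery could explain your blot. This may not hold in every cell type, so check yours.

I'd repeat with IgG and C53-only controls, then:

- Stain STING with GM130 or Golgin97 at 30, 60 and 120 minutes, with and without C53.
- Give cGAMP first, add C53 when Golgi localisation peaks (usually 30 to 60 minutes, before LC3 puncta form), and lyse at two hours. Confirm that STING still leaves the Golgi.
- Test whether C53 spares monensin-induced association, which would argue against a general effect on the machinery.
- Check that LC3 lipidation follows the co-IP, persists without FIP200, and disappears with SopF.

If delayed C53 preserves trafficking but prevents association, that supports channel dependence. Confirm that it blocks vesicle deacidification with lyso-pHluorin.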